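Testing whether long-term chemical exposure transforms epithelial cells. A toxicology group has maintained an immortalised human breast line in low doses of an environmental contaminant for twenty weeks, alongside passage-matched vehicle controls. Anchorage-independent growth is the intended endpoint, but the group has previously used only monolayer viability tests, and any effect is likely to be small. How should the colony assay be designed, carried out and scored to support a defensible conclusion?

Use a blinded six-well soft agar assay, with independently exposed cultures as the replicates. If there was only one culture per dose, extra wells cannot compensate, and the result remains preliminary.

1. Bank the cells, check identity and mycoplasma, then passage without chemical for one to two weeks to test for stable change.
2. Pilot 5,000 to 20,000 cells per well, including a positive control such as MCF7. Use the variability to set replication, ideally five or more cultures per dose, each in triplicate.
3. Set 1.5 mL of 0.6% agar in medium, then add strained single cells in 1.5 mL of 0.35% agar at 38 to 40°C. Keep reagent lots constant and randomise positions.
4. Image on day one to identify clumps, and measure monolayer plating efficiency in parallel.
5. Feed twice weekly for three to four weeks. Keep supplements identical, since EGF can raise background.
6. Count coded images through the gel's depth using a preset cutoff, such as 50 µm. Report sizes and colonies per cells seeded.
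7. Use a negative binomial mixed model accounting for culture, reporting dose trend, fold change and confidence intervals.

A reproducible, dose-related increase after washout supports acquired anchorage independence, especially if picked colonies regrow in agar. Claiming tumorigenicity requires in vivo evidence.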